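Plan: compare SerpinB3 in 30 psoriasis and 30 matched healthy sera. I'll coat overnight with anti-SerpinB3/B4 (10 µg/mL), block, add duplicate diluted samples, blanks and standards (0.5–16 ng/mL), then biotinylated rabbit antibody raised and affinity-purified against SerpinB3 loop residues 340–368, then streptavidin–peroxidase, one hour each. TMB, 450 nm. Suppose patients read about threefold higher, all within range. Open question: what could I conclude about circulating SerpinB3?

The capture antibody collects both SerpinB3 and SerpinB4, so specificity rests on the detector. The proteins are about 92% identical, and SerpinB4 rises in psoriasis, which makes cross-reaction worth considering. However, their differences are concentrated in the reactive-site loop, making this the best region for telling them apart. The peptide does include shared flanking residues, so some binding to SerpinB4 remains possible.

For that to explain the whole result, SerpinB4 would have to add a signal equal to twice the healthy reading. At an illustrative 5% cross-reactivity, this would require extra SerpinB4 at roughly forty times the healthy SerpinB3 concentration. Even a tenfold excess would require about 20% cross-reactivity. Some inflation of the ratio is plausible, but a wholly false increase is unlikely, especially as psoriatic epidermis overproduces both proteins.

SerpinB4 could also compete for the capture antibody. A well coated at 10 µg/mL should offer roughly several nanograms or more of binding capacity, against at most 1.6 ng in 100 µL of the top standard. Competition should therefore be modest, and it would tend to shrink the patient increase.

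The detector may also miss molecules whose loop has been cleaved or buried in a complex. For this alone to produce the result, the detectable fraction would have to triple in patients, whereas greater protease activity in inflammation would more probably reduce it.

The reasonable conclusion is that circulating SerpinB3, measured as loop-immunoreactive protein, is about threefold higher in these psoriasis patients than in matched controls. Running recombinant SerpinB4 alone and mixed with the standard would put a number on the specificity and support the exact ratio. The result does not establish total SerpinB3 including complexed forms, its inhibitory activity, or a causal role in the disease.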